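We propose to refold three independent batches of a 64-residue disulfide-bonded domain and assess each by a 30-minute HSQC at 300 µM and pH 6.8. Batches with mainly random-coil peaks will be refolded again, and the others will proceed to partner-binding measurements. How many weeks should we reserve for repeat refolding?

Review: Your schedule hangs on a pass-or-fail test at one high concentration. Where a material can clump, raising its concentration may lower the response. Some flavonols, for example, suppress bacterial growth only within a low dose window, possibly because they aggregate above it.

Your domain could similarly fail while folded, because aggregation broadens away the dispersed core signals. All three batches would probably fail alike, and you could spend weeks remaking good protein.

Reserve spectrometer time before committing those weeks. A random-coil pattern should trigger another HSQC at about 20 µM, with CHAPS titrated to about 10 mM. Allow much longer runs, as signal-to-noise grows only with the square root of scan number. Reconsider refolding if the peaks stay clustered through both treatments. Also budget for ¹⁵N-labelled partner, to be observed with unlabelled domain and no detergent, because a negative binding result in CHAPS would be unreliable.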